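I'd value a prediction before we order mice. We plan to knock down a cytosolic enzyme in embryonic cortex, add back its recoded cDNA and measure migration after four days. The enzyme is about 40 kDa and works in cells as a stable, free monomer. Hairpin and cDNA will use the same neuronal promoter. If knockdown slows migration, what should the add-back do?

Mistimed expression is the common worry, but your shared promoter puts the replacement in the right cells at the right stage.

Restoring a single polypeptide does sometimes mislead, when that polypeptide belongs to an obligate complex. ADAT3, for instance, fails to rescue its own knockdown unless ADAT2 accompanies it, probably because there is too little endogenous partner to stabilise it. A specific defect then looks off-target.

For that to happen, the protein must depend on another subunit. Yours is stable and functional as a monomer, so there is no partner to run short.

Go ahead with the cDNA alone. Compare non-targeting control, knockdown with empty vector, and knockdown with the recoded construct, confirming expression and choosing the dose as usual. If the defect comes from losing this enzyme, expect neuronal positions to return towards control.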